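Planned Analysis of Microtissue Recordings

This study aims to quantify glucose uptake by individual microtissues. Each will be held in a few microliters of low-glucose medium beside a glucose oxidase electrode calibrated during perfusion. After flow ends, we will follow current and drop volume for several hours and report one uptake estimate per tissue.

Conventionally, current is divided by the calibration slope, but this overstates glucose whenever hydrogen peroxide, the molecule actually detected, accumulates. We will retain that conversion only if enzyme-free electrodes and tissue-free drops show little interference, as happens in some systems.

Failing that, a two-species model will apply: net current × V(t)/V(0) = a·exp(−kP·t) + c·exp(−kt), where V is volume. Unperfused peroxide standards will establish kP. The glucose constant k, less the enzyme's contribution, will measure uptake. Because such estimates remain unvalidated, endpoint glucose assays will accompany them.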